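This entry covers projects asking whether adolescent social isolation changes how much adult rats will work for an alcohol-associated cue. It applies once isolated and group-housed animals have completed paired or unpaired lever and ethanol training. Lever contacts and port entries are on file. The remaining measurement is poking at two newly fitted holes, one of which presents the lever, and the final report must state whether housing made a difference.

1. Reserve about four consecutive test days for every rat. An ethanol cue may reinforce poking in only some sessions after the first. Comparing housing conditions on the opening day alone could mean comparing two groups in which the effect has yet to appear.

2. Classify animals when training ends. The effect may occur only in sign-trackers, which engage the lever, so a housing difference could reflect how many each condition contains.

3. Replace the port with the holes the following day. If you habituate, give neither lever nor ethanol, pilot a duration that reduces poking without abolishing it, and use the counts to balance sides. Keep all test days regardless. Brief habituation does not secure a first-day preference, and interference from exploration is only a hypothesis.

4. Begin testing a day later, with no ethanol available, so that only the cue is earned. Active pokes one to three each produce 2.5 seconds of lever access, and later ones follow variable-ratio 2. The other hole has no effect. Time 30 minutes from the initial active poke, abandoning the wait at 60 minutes.

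5. For each housing condition and day, calculate D = paired (active − inactive) − unpaired (active − inactive). The housing effect is D for isolated rats minus D for group-housed rats. These subtractions help separate cue value from general activity.

6. Fit housing, pairing, hole and session in one repeated-measures analysis. Use prespecified, corrected contrasts, including sign-trackers versus other paired animals. Test differences directly, because significance in just one condition or session does not establish them.

7. Graph both holes daily, since preference can come and go. Treat earned-lever contacts as attraction only, and correlate sign-tracking with pokes within groups to avoid inflation.

8. Confirm the timing in our group-housed rats. Evidence for the delay comes from a single laboratory, and food cues elsewhere commonly need just one session, with no habituation reported.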